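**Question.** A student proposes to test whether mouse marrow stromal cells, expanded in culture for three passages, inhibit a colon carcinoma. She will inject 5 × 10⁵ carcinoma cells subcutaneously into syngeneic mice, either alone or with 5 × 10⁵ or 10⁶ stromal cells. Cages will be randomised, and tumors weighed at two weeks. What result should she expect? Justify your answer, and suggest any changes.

**Model answer.** Although there are two treatment doses, they are close together and both are large. Such a design assumes that the response grows or levels off as cells are added. If it instead peaks early and declines, both doses can lie beyond the useful range, and their agreement gives false reassurance.

Her stromal-to-tumor ratios are 1 and 2. With freshly isolated, CD45-depleted marrow stroma and melanoma, those ratios can yield slight suppression and none respectively, even though 0.1 suppresses clearly. The explanation is unknown. Subpopulations might counteract one another, but that is unproven. She could thus obtain two unimpressive results and wrongly call her cells inactive.

No firm prediction is justified, however. Findings are inconsistent across laboratories, and expanded cells with a different tumor may have another dose response altogether. The pattern is a reason to check.

She should keep 5 × 10⁵ carcinoma cells throughout and add a group with 5 × 10⁴ stromal cells, ideally with another at 1.5 × 10⁴, using about twelve mice each. If excess stroma is hiding suppression, a lower dose should produce smaller tumors than either original dose. She should repeat any effective ratio independently, and describe a negative result as applying only to the doses tested.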